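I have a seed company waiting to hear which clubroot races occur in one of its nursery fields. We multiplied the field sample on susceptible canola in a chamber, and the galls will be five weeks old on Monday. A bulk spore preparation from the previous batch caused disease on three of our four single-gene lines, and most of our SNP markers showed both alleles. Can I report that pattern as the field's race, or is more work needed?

Reporting now could name a race that none of the strains actually belongs to, because different genotypes may be attacking different lines. You need several uniform isolates.

Raise each from one intact, spore-packed host cell. Although it holds thousands of spores, its progeny are usually nearly pure, and expect most pots to take, whereas most single-spore attempts fail.

On Monday, confirm that the spores are mature and set aside parental tissue. Digest chopped galls with 1% cellulase and 0.5% pectolyase in protoplast buffer (90 minutes, dark, room temperature, gentle shaking). Choose crisp-edged cells with no leaks or internal walls, and move each through clean drops until no free spores follow. Vortex it gently with beads in 100 µL of water for about 12 minutes, inoculate three six-day-old susceptible seedlings, and allow five weeks.

Screen every isolate with your markers, since an occasional one stays mixed. Confirm by 40× sequencing alongside the parent, requiring about 1% or fewer mixed calls. Then test each separately on your four lines and report every race found.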